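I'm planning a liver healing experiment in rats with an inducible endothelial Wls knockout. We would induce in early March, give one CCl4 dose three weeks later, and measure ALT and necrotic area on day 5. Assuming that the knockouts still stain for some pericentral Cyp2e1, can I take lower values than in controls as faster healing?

Lower values could also mean less damage to begin with. In mice, losing endothelial Wls beforehand prevents detectable injury from a single CCl4 dose even with some Cyp2e1 remaining, so check your rats.

Run your schedule in about three animals per genotype, plus vehicle-treated knockouts. Compare ALT/AST on days 1 and 2 and necrosis on day 2. If these match, keep your design. If the knockouts are less injured, first try inducing deletion after CCl4, and repeat the measurements. Start the healing comparison once both groups begin with comparable damage.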